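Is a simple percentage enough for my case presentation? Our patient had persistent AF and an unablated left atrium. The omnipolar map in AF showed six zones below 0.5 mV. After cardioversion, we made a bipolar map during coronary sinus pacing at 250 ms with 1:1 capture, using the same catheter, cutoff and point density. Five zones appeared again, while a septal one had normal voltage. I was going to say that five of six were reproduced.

Yes, five of six, or 83%, is the right figure.

This kind of count misleads when the reference is recorded in sinus rhythm or with slow pacing, such as 600 ms. Some atrial tissue gives normal signals at those rates and small ones at rates approaching AF, so a reproducible zone can seem to have gone. You would then need a fast map before drawing conclusions.

Your reference was already paced at 250 ms, and the atrium followed every stimulus. The septal zone therefore had its chance to show a rate-dependent voltage drop, and it stayed normal. A slow reference cannot be the explanation, so go ahead with your overlay and describe that zone as unconfirmed.

Make the ordinary checks that the septum had good contact and coverage and that matched points lie within about 3 mm. Put the pacing interval, pacing site and overlap rule on the slide, and show the raw count, since six zones is a small denominator. Keep your word "reproduced", as matching voltages do not prove that the tissue is scarred.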